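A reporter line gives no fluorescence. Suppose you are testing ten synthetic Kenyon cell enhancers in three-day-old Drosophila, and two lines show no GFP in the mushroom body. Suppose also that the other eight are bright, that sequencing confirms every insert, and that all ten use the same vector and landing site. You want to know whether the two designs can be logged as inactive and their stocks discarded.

Keep both stocks until you have looked for their Kenyon cells. GFP-negative lines in this setting can also be negative for the marker Dachshund. Correct inserts and bright sister lines do not show that the cells in a dark line are normal.

Take at least ten brains from each dark line, one bright line and the landing-site stock. Stain them in a single run for GFP, Dachshund, nuclei and a mushroom body marker such as Fas2. Collect stacks spanning the whole of each cluster and compare them with the controls.

If no neurons in a brain show Dachshund, repeat the staining. If the Kenyon cells look normal and carry the marker, log no detectable enhancer activity at three days.

If Dachshund labels other neurons but the Kenyon cell region lacks both it and GFP, write that neither signal was detected there. Count the line among the ten tested when calculating the success rate. Log that design as inconclusive, retain its stock, and try an outcrossed or independent transformant as your next test.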